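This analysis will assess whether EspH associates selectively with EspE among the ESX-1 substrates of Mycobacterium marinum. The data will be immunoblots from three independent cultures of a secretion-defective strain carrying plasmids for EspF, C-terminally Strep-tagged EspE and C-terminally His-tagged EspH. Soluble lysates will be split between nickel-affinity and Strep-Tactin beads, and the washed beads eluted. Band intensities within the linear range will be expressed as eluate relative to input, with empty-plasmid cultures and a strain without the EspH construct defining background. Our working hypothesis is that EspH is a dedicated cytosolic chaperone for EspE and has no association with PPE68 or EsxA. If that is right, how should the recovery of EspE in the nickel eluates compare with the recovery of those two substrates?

Nickel beads capture His-tagged EspH, so another protein should appear above background only if it associates with EspH, directly or through a partner. The secretion defect helps by keeping the substrates inside the cell, and dividing eluate by input allows comparison despite differences in abundance and antibody sensitivity.

One concern is that the C-terminal tags could disturb folding or binding. To erase the predicted difference, a tag would have to largely abolish the interaction or prevent capture. Both tags are short, and nothing given places either terminus at the binding interface, so this is unlikely. Soluble input bands and recovery of each bait would show that the proteins are available and their tags accessible.

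Overexpressed EspE could also stick to nickel resin independently of EspH. That binding would have to rival specific recovery, which is unlikely after washing and would show in the strain lacking the EspH construct, provided its soluble EspE input is adequate.

If the hypothesis is right, EspE should have a clearly higher eluate-to-input ratio than PPE68 or EsxA, and that enrichment should depend on His-tagged EspH. PPE68 and EsxA should be detectable in the inputs but at background in the eluates. The Strep-Tactin purification should reciprocally recover EspH with EspE.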